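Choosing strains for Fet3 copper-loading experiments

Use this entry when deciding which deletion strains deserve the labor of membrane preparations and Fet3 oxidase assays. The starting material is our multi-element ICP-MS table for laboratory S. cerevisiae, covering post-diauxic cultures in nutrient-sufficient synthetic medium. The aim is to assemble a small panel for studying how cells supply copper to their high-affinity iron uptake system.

1. Shortlist strains with significantly elevated molybdenum, because copper-supply mutants can double it here while copper and iron appear unaffected.
2. Add strains depleted in iron or copper, because some relevant deletions leave molybdenum unchanged. How this shortlist compares with other searches is untested.
3. Check iron-chelator sensitivity, iron-regulon induction and rescue by each metal, because molybdenum only suggests candidates.
4. Compare glycerol growth with and without iron or copper, because mitochondrial faults are the principal look-alike.
5. Review everything jointly, since the phenotypes overlap, and prepare membranes first from iron-starved strains that copper rescues.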